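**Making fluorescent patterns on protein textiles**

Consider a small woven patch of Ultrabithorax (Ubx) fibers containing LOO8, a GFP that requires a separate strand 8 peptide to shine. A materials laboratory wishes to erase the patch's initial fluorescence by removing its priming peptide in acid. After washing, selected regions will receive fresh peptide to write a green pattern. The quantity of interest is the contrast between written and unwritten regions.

Contrast depends chiefly on the salt present during erasing and washing. With ordinary solutions containing 0.3–0.5 M NaCl, the written regions regain no significant fluorescence. At 1.0–1.25 M the fibers respond, while at 1.5 M the background is too high to distinguish a signal.

1. Prepare fibers from 10% LOO8-Ubx and 90% plain Ubx. Dilution reduces residual glow to a varying degree and costs some signal. It cannot replace the salt.
2. Select fibers 10–20 µm in diameter. Heavier ones retain more background, and very fine ones snap.
3. Immerse the patch for 10 minutes in 0.1 M glycine-HCl, pH 2.0, containing 1.0–1.25 M NaCl.
4. Wash three times, for 10 minutes each, in pH 8.0 phosphate with the same salt concentration. Whether the strip, the washes or both need the salt has yet to be settled, so include it throughout.
5. Apply 120 µM peptide in phosphate with 0.5 M NaCl to the chosen regions, and keep the patch moist overnight at 25°C. Treat a separate erased piece with buffer alone, since peptide may spread within the patch.
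6. Image both pieces at the same exposure and compare their intensities.

Expect signal-to-noise of approximately 3, against approximately 1 with low salt. This applies to one round of erasing and writing. Anyone wanting a rewritable patch must check later rounds for themselves.

Why does a low-salt treatment prevent writing? The leading explanation is electrostatic. Removing the peptide leaves a pocket bordered by negative residues, which are thought to bind positively charged Ubx and obstruct incoming peptide. Salt screens such attractions. It may alternatively preserve the sensor in acid or help it fold again, and neither possibility changes the recipe.

Erase and wash at 1.0–1.25 M NaCl, and count a region as written only when it is clearly brighter than the buffer-only piece.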